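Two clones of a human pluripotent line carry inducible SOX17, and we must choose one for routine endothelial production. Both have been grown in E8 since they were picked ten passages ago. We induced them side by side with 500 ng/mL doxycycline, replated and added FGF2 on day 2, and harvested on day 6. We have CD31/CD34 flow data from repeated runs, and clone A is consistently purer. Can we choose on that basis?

Rank the clones by their double-positive fraction, which is CD31+CD34+ cells divided by all live single cells. That fraction arises from the clone, its growth conditions before induction, the induction itself and the harvest day. A difference therefore points to the clone only when the other three match. Had one clone grown in mTeSR1, its medium might have lowered its purity, and you would first give it several passages in albumin-free E8. Here both share ten passages in E8 and identical treatment, so the direct comparison holds. Choose clone A.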